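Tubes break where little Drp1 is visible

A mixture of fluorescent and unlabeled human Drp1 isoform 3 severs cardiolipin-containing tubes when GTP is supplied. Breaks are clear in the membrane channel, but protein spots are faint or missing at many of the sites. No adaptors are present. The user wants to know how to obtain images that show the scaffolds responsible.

Such images can arise when labeling disables Drp1 and the unlabeled molecules build the working scaffolds. Severing looks normal, while fluorescence misses much of the machinery. Longer exposures cannot repair this, and another cutting test on the mixture will not reveal it. The decisive checks use the probe alone.

1. Review the label. Alexa 488 maleimide, applied in tenfold excess for an hour at room temperature, nearly wipes out lipid-stimulated GTP hydrolysis. Gentler or site-specific labeling is acceptable if it passes steps 2 and 3. Other options are mEGFP, which impairs Drp1 at either terminus, and BODIPY-FL iodoacetamide, which can maintain stimulation but elevates basal activity, perhaps by aggregation, and has no demonstrated severing. Examine every candidate for insoluble or aggregated material.

2. Test stimulation. Set up separate probe and wild-type reactions at 37 °C containing 1 µM protein, 1 mM GTP, 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Obtain malachite green rates with and without 100 µM lipid (100 nm liposomes, 25:75 cardiolipin:DOPC). Replace the probe if the ratio of these rates is close to one. Also compare each rate with wild type.

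3. Test binding. Expose tubes to the probe alone for ten minutes and rinse. Fluorescence should remain on them.

4. Repeat the imaging with a probe that meets both criteria. A usable starting point is C-terminal mEGFP fusion and unlabeled protein, each at 0.5 µM, with 25 mol% cardiolipin tubes, the buffer above and 1 mM GTP at 25 °C.

5. Verify severing in the membrane channel against an unlabeled control at similar radii. If a smaller fraction is cut, decrease the proportion of probe, but inspect the template first. Adaptor-free fission takes roughly 20 mol% cardiolipin, drops off beyond a 200 nm radius and is lost beyond 250 nm.

Probe performance has been inconsistent across laboratories, so confirm these recommendations with your own protein.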